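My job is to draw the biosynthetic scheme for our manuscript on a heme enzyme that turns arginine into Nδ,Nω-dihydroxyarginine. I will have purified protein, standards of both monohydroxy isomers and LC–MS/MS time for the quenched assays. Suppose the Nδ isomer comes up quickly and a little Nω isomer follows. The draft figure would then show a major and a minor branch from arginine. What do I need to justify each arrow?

The minor arrow needs the most work, because quenching doesn't freeze this mixture. Within a week at room temperature the dihydroxy product disappears and the pooled monohydroxy signal goes up. The faster-forming Nδ isomer is my favourite for the intermediate. The likeliest source of Nω is the final product coming apart unaided, though slow direct hydroxylation remains an outside chance.

Leaving out the enzyme won't help, since that tube has no product to lose. Feeding Nω would only show whether the enzyme can use it.

I'll spike fresh, protein-free supernatant with an internal standard and seal replicate portions. Some get injected straight away, some after standing at room temperature for as long as the assay ran, and the rest after a week. The isomers coelute, so I'll quantify them by fragments matched to our standards.

What counts is whether Nω rises enough in that shorter wait, with dihydroxyarginine falling, to explain its fresh amount. If so, I'll label it a probable decomposition product. Otherwise I'll search the earliest reaction times for direct formation. For now, the minor arrow comes out of the figure.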